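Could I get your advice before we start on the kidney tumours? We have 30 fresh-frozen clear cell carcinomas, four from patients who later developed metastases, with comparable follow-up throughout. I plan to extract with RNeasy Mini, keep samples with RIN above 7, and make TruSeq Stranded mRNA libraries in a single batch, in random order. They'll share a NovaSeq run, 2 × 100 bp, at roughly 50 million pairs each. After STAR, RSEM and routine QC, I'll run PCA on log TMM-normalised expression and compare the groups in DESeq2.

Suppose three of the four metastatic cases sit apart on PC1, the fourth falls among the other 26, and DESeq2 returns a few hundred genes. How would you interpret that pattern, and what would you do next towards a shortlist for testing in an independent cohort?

Let's ask what these methods rely on. TMM needs most genes to be broadly stable, and poly(A) selection needs reasonably intact RNA. Frozen tumours with RIN above 7 should satisfy both, and one randomised batch makes a processing artefact large enough to drive PC1 unlikely.

Reading a difference as regulation within cancer cells also assumes similar cell mixtures, which kidney tumours don't guarantee. Normal kidney, stroma and immune infiltrate can each move hundreds of genes. We should therefore inspect PC1 loadings and adjacent histology. Tubular markers would suggest sampling, whereas proliferation, matrix or inflammatory programmes could be useful prognostic biology, even if they reflect composition.

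DESeq2 also fits one mean per group, and our four cases aren't uniform. Three distinctive tumours can supply most of the hits, so the PCA and gene list are largely the same evidence. The fourth could have spread by another route, or from a region we didn't sample.

We would provisionally read this as an aggressive expression state shared by three tumours, giving reasonable candidates but no general metastasis signature yet. After checking identity, histological subtype, purity, stage and grade, we keep the fourth case in and rerun the comparison, omitting each metastatic case in turn. We then shortlist well-expressed genes with large, stable effects, favouring those also shifted in the fourth and spanning different programmes. Finally, we fix the list and directions before testing time to metastasis in an independent cohort, adjusted for stage and grade.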